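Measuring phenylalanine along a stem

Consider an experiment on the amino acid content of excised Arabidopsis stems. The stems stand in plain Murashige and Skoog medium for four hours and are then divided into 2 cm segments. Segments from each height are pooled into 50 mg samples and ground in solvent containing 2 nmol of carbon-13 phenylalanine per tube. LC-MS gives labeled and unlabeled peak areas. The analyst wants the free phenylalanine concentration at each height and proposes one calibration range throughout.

Height matters greatly for calibration when living stems take up labeled phenylalanine through a cut end. The lignifying base then appears to capture much of it, and higher segments may contain twenty to thirty times less free label. Here, however, the labeled compound enters with the extraction solvent. Every tube receives the same amount, and none passes through living stem. It is an ordinary internal standard, so a single calibration range is appropriate.

Prepare unlabeled standards bracketing tens of nmol/g, each containing the same 2 nmol of labeled compound. Plot the unlabeled-to-labeled area ratio against the amount of unlabeled phenylalanine. Read each sample from this line and divide by its fresh weight. When the two forms respond equally, concentration equals area ratio × added amount ÷ tissue mass. A ratio of 0.75 would thus give 0.75 × 2 ÷ 0.050, or 30 nmol/g.

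The labeled peak should be broadly similar at every height. If it is unusually weak in one tube, make the routine checks for pipetting error, sample loss and ion suppression.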